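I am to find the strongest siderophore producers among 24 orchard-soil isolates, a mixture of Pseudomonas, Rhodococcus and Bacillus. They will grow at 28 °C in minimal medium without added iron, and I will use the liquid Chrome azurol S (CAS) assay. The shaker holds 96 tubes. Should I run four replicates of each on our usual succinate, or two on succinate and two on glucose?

Four replicates would tighten my error bars, but they would put very different organisms through one inherited setting. Any candidate whose optimum lies far away would score low, and repetition would only make the low score convincing.

Gene-finding programs show this pattern. Including long stretches of DNA around their training genes can hurt one program and barely affect another. Nobody knows why, but a shared length skews the contest.

My shared setting is the carbon source, and I could discard an excellent producer for being badly fed. I can't deduce which one. Succinate appears to nearly silence one Rhodococcus that does well on glucose, while glucose can make Pseudomonas resinovorans look negative.

So I'll take the second design, with separate succinate and 20 mM glucose cultures, and try 5 mM benzoate in a later run if time allows. First I'll compare 70 mM phosphate with one-tenth strength on a few strains, since lowering it to protect CAS can cut yield almost threefold. If full strength wins, I'll dilute both supernatants and medium blank fivefold in water. I'll sample on days 3, 5 and 9, and rank each isolate by its best titer.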